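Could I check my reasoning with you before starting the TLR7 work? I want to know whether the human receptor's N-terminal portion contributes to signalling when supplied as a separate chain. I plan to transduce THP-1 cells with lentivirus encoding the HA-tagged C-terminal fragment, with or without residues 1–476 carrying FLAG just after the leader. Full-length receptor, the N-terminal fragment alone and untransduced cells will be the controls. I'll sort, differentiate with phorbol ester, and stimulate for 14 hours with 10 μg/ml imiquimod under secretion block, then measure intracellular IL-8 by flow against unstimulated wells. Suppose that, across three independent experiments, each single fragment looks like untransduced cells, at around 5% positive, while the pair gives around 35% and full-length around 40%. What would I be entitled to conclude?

The FLAG sits on the very fragment you're testing, so I wonder whether it could disturb folding or pairing. But a short tag after the leader is a conventional placement, and any damage would most likely weaken rescue. Your pair rises about 30 points above background, against 35 for full-length, so the tagged chain evidently works. Could FLAG create that activity? It's hard to see how, and the tagged fragment alone does nothing. The tag would have mattered had rescue failed, but it doesn't threaten this result.

The untransduced cells account for endogenous TLR7 and any receptor-independent effects of imiquimod. So, with unstimulated wells low, you could conclude that neither fragment signals detectably alone, and that the N-terminal portion, supplied as a separate chain, restores imiquimod-induced IL-8 in nearly as many cells as full-length receptor does. It therefore contributes to function, and the two portions needn't be made as one polypeptide. Whether it acts through folding, delivery to endosomes, ligand binding or several of these is the next question.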